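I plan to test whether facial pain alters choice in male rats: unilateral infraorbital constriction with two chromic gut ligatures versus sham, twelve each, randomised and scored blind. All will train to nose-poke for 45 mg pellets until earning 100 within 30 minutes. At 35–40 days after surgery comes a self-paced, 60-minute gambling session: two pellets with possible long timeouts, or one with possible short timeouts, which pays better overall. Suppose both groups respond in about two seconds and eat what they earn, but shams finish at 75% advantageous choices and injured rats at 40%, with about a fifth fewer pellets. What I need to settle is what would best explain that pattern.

The first alternative I would consider is that a sore face makes rats slower or less interested in food. That could reduce earnings, but it would have to be substantial to move preference by 35 percentage points, and your injured rats respond just as quickly and eat what they earn. Completing fewer trials also does not itself change the proportion of advantageous choices. The pellet shortfall has a simpler explanation, since choosing long timeouts uses up a fixed 60-minute session.

If the conclusion proved wrong despite those checks, I would look back at how the options were assigned to the holes. A unilateral infraorbital injury alters whisker sensation on one side, so a rat might favour one hole while responding and eating normally. Shams would not reveal this. To produce your result, however, the bias would have to be strong and consistently point towards the two-pellet option. That is unlikely with visible, familiar holes, and counterbalancing the advantageous side relative to the injury removes it as an explanation of the group difference.

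There is also a limit on interpretation, because 40% is not far from chance. Rats that fail to learn the contingencies and rats that prefer the larger reward could give similar group means. Individual choices across the session would help separate them: staying near 50% suggests poor learning, whereas moving towards two pellets after experiencing both timeouts suggests overweighting the immediate reward or underweighting its cost.

The best explanation is that the nerve injury has altered decision-making, with injured rats failing to develop the shams' preference for the smaller, more profitable option. They earn fewer pellets because of those choices, and reduced movement or appetite fits poorly. Persistent pain is the likely driver, although this comparison alone does not separate it from other consequences of the injury.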